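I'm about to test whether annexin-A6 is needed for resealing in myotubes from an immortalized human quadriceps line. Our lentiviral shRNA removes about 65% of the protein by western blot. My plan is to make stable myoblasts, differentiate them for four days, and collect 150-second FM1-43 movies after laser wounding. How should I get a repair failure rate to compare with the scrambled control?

Make your main endpoint whether each wounded myotube is still there an hour later. With incomplete depletion, perhaps half your movies could show slow climbs or high plateaus that cannot be called either way, and many of those cells may later detach.

1. Check fusion before relying on stable myoblasts, since annexin loss can prevent it. If it suffers, transduce about eight hours after switching to differentiation medium.
2. Measure depletion in myotubes by immunofluorescence, as your blot includes any unfused cells.
3. Photograph fields on gridded glass, recording grid codes and numbering targets and unwounded neighbors.
4. Wound about one square micrometer in 2 mM calcium, at a dose most controls survive. Report traces as repaired, unrepaired or undetermined.
5. Rephotograph at one hour and divide missing targets by all wounded targets. Never exclude a vanished cell.

Aim for about 100 cells per condition over five independent experiments, and confirm with a second shRNA. Other groups' findings vary, so test the endpoint yourself: neighbors should stay, attached cells should be viable, and unrepaired traces should predict loss.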